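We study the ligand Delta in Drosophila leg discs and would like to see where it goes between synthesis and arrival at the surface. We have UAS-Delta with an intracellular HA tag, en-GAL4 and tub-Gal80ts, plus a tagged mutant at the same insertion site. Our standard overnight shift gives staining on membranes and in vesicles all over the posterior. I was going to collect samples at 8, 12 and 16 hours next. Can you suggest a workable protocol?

Move your first sample forward to two hours, and search it for individual positive cells. Release from Gal80ts can yield detectable protein that soon, in well-spaced cells among unstained neighbours. By eight hours you would probably have missed both this separation and the first wave of transport. The evidence is qualitative and comes from Notch with hh-GAL4 in wing discs, so your first run must calibrate the timing for Delta in the leg.

1. Keep the crosses at 18 °C. Reserve some larvae that are never warmed, to check for leaky expression.
2. Transfer the others to 29 °C for two hours, then dissect, fix and stain for HA, Calnexin and DNA.
3. Inspect the en domain at high magnification, recording stacks over the whole cell height. Use anterior cells to define background. A low-power or surface view can make a successful induction look empty.
4. Adjust the pulse. Make it longer if you find no cells and shorter if labelled cells run together.
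5. Identify the earliest signal. New Notch lies in ER puncta around the nucleus, so test any similar Delta puncta against Calnexin before calling them endosomes.
6. Repeat with your chosen pulse, return the larvae to 18 °C, and fix groups at 0, 1, 2 and 4 hours.
7. Stain for Golgin84, Rab5 and Rab7 in separate samples. As a guide, Notch reaches the Golgi at about one hour, the apical membrane at two, and endosomes at four. Those times apply at 18 °C, and Delta may differ.
8. Verify that the wild-type signal advances through the compartments in order, then process the mutant alongside it.

This gives you a pulse-chase in single cells without making clones. It should expose a gross defect such as ER retention, but it cannot rule out a slightly slower journey.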